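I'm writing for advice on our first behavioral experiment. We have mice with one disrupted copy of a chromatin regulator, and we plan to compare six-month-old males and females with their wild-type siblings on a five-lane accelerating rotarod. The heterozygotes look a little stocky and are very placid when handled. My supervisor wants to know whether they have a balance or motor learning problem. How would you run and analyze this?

Plan to get two times and a count out of every run. Mice that lose the pace often hug the rod and get carried around, and stocky, placid animals may be less able or less inclined to do so. With fall times alone, you might blame their balance. By removing mice at their first loop, you might miss the phenotype entirely.

At the bench, weigh everyone and film the lanes, or load only as many mice as you can watch. When an animal finishes its first full passive loop, note the time and leave it there with the clock going. Tally every loop. End the run only when it falls or reaches 300 seconds, and flag runs that were loop-free or timed out. If timeouts are common, add a steeper ramp, such as 8 to 80 rpm.

In your spreadsheet, make walking time the time to the first loop, using the full duration for loop-free runs. Everything left over is remaining time, even if the mouse regained its feet. Test the effects of genotype and sex on both of these, on total time and on loop count, with trial as a repeated measure. You may have many zeros in remaining time, in which case bootstrap by animal for your confidence intervals.

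Now put the two mean genotype gaps side by side. Together they equal the gap in total time, so you can see which phase is responsible. If heterozygotes stop walking earlier, that is consistent with a coordination problem. If they walk as long but loop less and come off sooner, suspect holding ability or motivation.

Before telling your supervisor that walking is normal, make sure its interval excludes a meaningful impairment. Before saying they are weak, examine the weights and run a wire hang or grip test. Answer the learning question separately by comparing how much each genotype improves across trials.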